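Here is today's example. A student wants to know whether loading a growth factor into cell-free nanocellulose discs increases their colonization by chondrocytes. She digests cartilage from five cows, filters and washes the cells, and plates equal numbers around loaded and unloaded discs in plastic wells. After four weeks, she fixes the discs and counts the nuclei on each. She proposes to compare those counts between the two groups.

When would such a count mislead us? It can do so when the implant sits in a piece of cartilage for weeks. The articular surface wears away, apparently freeing cells, and a treatment that holds the tissue together can then look like a poor recruiter. Laboratories disagree about how general that is, so with explants you would check it yourself, grading surface erosion beside every count.

Now look at where her cells come from. She digested the tissue before the experiment began and gave each well the same number of free cells. Her wells contain no articular surface, so neither group can gain cells by losing one. There is no erosion to grade.

Her proposal is therefore right. She should count coded discs, average the replicate wells for each cow and condition, and compare loaded with unloaded discs within cows. She then reports the mean difference and its confidence interval. If loaded discs carry more cells, loading increased colonization in this assay. As usual, that total includes both the cells that arrived and their descendants.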